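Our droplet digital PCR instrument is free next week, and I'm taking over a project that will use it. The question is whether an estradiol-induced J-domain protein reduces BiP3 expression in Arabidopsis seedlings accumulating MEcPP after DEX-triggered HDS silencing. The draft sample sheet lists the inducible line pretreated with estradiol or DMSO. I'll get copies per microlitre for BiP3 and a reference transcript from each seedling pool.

Counting molecules won't tell me why they fell. Estradiol dampens BiP3 induction in these plants without any inducible transgene, whichever instrument reads it.

My measure will be log2(BiP3 copies/reference copies). I'll take the estradiol-minus-DMSO difference in the inducible line and subtract the same difference in its parent. With estradiol acting equally in both, that isolates the construct's effect, which I'll test as the interaction in a two-way ANOVA. I'm adding DEX-treated parental pools, with and without estradiol, to the sheet and growing all four groups together.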